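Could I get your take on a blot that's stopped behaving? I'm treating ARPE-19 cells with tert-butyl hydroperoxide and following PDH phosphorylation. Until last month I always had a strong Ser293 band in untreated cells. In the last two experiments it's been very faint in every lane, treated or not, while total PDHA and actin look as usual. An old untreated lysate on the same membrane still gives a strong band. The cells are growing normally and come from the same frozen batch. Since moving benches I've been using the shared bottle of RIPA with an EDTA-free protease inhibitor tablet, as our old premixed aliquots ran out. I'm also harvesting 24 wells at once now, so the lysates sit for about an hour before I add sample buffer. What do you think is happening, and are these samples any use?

Your PDH is most likely being dephosphorylated after lysis. The old premix probably contained phosphatase inhibitors, which a protease tablet doesn't supply. It may also have contained EDTA, which restrains the magnesium-dependent PDH phosphatases, and the hour's wait now gives them time to work. The strong band in your old lysate clears the antibody and transfer, while normal total PDHA argues against degradation.

Next time, make your own RIPA with the protease tablet, a fresh phosphatase inhibitor cocktail, 20 to 50 mM sodium fluoride and 5 mM EDTA. Don't rely on the cocktail alone, because many cover this phosphatase family poorly. Keep plates on ice, rinse with cold PBS, and harvest about six wells at a time, heating in sample buffer within 10 to 15 minutes. Spread treatments across batches so that handling time can't mimic an effect.

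To confirm the cause before repeating everything, harvest untreated wells three ways: your current method with the hour's wait, the supplemented RIPA processed promptly, and straight into hot SDS sample buffer. A faint band in only the first settles it. Direct SDS lysis is also a good permanent option for 24 wells, using about 60 to 80 µl per well of a 24-well plate and a brief sonication. If all three are faint, look at the cultures, particularly a change in medium or feeding time, since extra pyruvate inhibits the PDH kinases. A well given 5 mM dichloroacetate for a few hours makes a useful low-phosphorylation control.

I wouldn't use those two experiments for Ser293, even with a longer exposure. Adding inhibitors now won't restore the phosphate, and what remains may reflect handling more than treatment, so they can't tell you whether the peroxide had an effect. Other phosphoproteins are suspect too. Keep the lysates for total PDHA and other total proteins, such as the PDH kinases or HO-1.

Once the blot works, don't read a weaker band in treated cells as activation. Peroxide can lower phosphorylation while inhibiting PDH by oxidising its DLAT subunit. Evidence is mixed and may not extend to your system, so check activity directly in a separate, nondenatured extract made without reductants.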